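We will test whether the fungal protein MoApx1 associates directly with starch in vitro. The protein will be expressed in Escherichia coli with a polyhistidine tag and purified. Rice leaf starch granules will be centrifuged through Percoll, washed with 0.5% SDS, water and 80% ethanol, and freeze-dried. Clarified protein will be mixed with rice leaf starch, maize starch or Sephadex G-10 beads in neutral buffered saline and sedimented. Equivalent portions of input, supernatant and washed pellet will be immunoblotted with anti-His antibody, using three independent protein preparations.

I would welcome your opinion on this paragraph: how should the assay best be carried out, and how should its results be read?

A sedimentation assay reports anything that reaches the pellet, so the question is what besides starch binding could put MoApx1 there.

The polyhistidine tag is one candidate, but it would need enough affinity to survive washing. Starch is an essentially neutral glucan without immobilized metal, and the tag carries little charge at neutral pH. Substantial tag-driven binding is therefore unlikely, and tag removal is unnecessary.

Aggregation during incubation could also produce a pellet signal. Prior clarification removes existing aggregates, and newly formed ones should appear with Sephadex too. A tube without any matrix provides a simple additional check.

Residual granule proteins or SDS could retain MoApx1 on the leaf starch. However, SDS strips surface proteins, and the water and ethanol washes remove the detergent. Binding to separately prepared maize starch would make either explanation remote.

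The assay is sound as planned. Reasonable starting conditions are roughly 5 mg of prehydrated matrix and 2–5 µg of protein in 200 µl, rotated for 30–60 minutes at 4 °C. After brief centrifugation and three quick washes, pellets should be transferred to fresh tubes and eluted in SDS sample buffer, with the starch spun out before boiling so that it does not gel. Signal in both starch pellets, with depleted supernatants and little in the Sephadex pellet, supports direct starch association in vitro. Similar signal in all pellets indicates aggregation or nonspecific adsorption. Binding to only one starch may reflect granule surface area or structure, while empty pellets argue against stable binding under these conditions.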